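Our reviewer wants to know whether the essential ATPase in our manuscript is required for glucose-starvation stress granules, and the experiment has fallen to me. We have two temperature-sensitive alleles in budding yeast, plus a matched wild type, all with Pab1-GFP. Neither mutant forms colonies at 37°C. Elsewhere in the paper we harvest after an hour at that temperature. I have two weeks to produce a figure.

Matching our other figures is tempting, but so much heat can block granules regardless of genotype. Three nearly blank panels would answer nothing.

I'll aim for a 10-minute inactivation, pelleting mid-log cells grown at 25°C and resuspending them in glucose medium prewarmed to 37°C. Next come a warm glucose-free wash, 10 minutes of starvation and immediate pictures. Every strain also needs glucose-washed controls and an unshifted set.

The figure will plot induction, meaning percent with foci when starved less percent when fed, from blinded counts of at least 100 cells in biological triplicate. To claim a requirement, I need shifting to cost the mutants considerably more induction than it costs wild type.

How quickly suppression begins is poorly established. Week one therefore goes to wild type, heated for 0, 10, 20, 30 or 60 minutes. If even 10 weakens it, I'll go shorter or cooler. Extra starvation would risk catching granules as they disperse.

Colony failure doesn't tell me how fast either protein stops working. For an unaffected allele, I'll try 33°C for an hour and verify lost activity before telling the reviewer it is dispensable.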